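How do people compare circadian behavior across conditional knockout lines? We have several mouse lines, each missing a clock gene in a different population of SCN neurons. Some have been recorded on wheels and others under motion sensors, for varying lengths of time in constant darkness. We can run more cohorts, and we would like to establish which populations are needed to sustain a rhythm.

Compare lines only within the same assay and the same days of darkness. With Bmal1 deleted in AVP neurons, expect a weak but continuing home-cage rhythm, whereas running starts out split and long in period and then, in most mice, turns arrhythmic around days 10–20. Neuromedin S neuron deletion behaves similarly, so using wheels for one line and sensors for another could invent a cell-type difference. Don't count on wheels to boost weak rhythms. Period changes in robust mutants carry across assays much better.

1. Record roughly four weeks in darkness, because two can miss the decline.
2. Apply chi-square periodograms to equal early and late windows per mouse, including the last week. Testing everything together lets early cycles hide a later collapse.
3. Find the loss on actograms and give the fraction rhythmic per window. Make sure controls pass equally short windows and mutants are still running enough.
4. Collect motion or temperature simultaneously, ideally adding a wheel-free group. Loss confined to running suggests an output defect. Loss in all readouts only with wheels points to wheel access, and loss in both groups points to time in darkness.
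5. Examine the SCN before declaring it stopped. Analyze slice PER2::LUC cycle by cycle, separating shell from core, because a period change that is stable in vivo can be brief and regional in culture.
6. Resolve disagreements with cell-specific fiber photometry. Subtract a 24-hour moving average, smooth, and place each peak midway between an upward zero crossing and the following downward one. The intervals between peaks are your periods.

The assay difference rests on limited evidence that doesn't establish wheels as the cause, and other labs' results are mixed. Step 4 lets you test it in your colony.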